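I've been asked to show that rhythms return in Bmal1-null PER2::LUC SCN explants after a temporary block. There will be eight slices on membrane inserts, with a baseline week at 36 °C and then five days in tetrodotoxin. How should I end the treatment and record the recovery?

I'll be asking a network with no cellular clocks to start up again, and such networks can stay silent after a treatment that normal tissue shrugs off. That would make me undercount recovery. Following days in H-89 or MDL-12,330A, these mutants usually need a second washout, for unknown reasons, while wild types resume straight away.

But that behaviour depends on the drug. Mine is tetrodotoxin, and both genotypes recover immediately on its removal, so an ordinary washout is right.

I'll wash the drug out, seal each insert in a new dish with 1.2 mL of warm medium containing 0.1 mM luciferin, and record for a week. Then I'll compare peak-to-peak intervals with each slice's baseline.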